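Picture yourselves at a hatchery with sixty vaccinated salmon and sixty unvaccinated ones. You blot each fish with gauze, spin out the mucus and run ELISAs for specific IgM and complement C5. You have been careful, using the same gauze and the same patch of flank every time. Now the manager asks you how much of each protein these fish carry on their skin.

Your care has made the sampling repeatable, but you could be losing the same protein every time. Gauze tends to hold back IgM while sparing C5. Medical wipes do the reverse, and cotton takes both. We know this for only a few products, so check yours. Scrape spare fish, divide each sample, and spin one portion through each material and one through a bare filter. Express each concentration as a percentage of that bare control. Then, protein by protein, choose the material whose recovery stays high. You may well need two.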